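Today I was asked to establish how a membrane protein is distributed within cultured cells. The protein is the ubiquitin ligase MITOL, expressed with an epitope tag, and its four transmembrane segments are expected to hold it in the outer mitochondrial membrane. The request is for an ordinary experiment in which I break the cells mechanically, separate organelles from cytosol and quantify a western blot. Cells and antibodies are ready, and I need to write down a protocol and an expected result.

I would be unwise to predict that nearly everything will pellet. A sizeable part of overexpressed, tagged MITOL can become soluble during this kind of preparation, even without detergent or cell stress. I should expect signal on both sides of the separation, in no dependable proportion. Taken literally, that blot would undercount mitochondrial protein and suggest a cytosolic population that the cells may not have.

Cells use the ATPase p97/VCP to remove MITOL from damaged mitochondria, and breaking them open may not switch it off. Blocking proteases would leave that activity untouched.

My first and main precaution is therefore to supplement the lysis buffer with the p97 inhibitor NMS-873. I will borrow the intact-cell dose of 10 µM as a starting value, keep everything ice-cold and avoid delays. I will not pretreat, as that would suppress relocation inside the cells. An identical sample lysed with vehicle will show what difference the compound makes.

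Next comes the separation. With the nuclei gone, I will sediment mitochondria-rich material at 3,000 × g, then peroxisome-rich material at 100,000 × g, and retain the last supernatant.

Each lane, including the input, will represent the same number of cells. Besides MITOL, I will detect TOM20 for mitochondria, PMP70 for peroxisomes and LDH for cytosol. I expect peroxisomes in both pellets and very few mitochondria in the second. Even perfect markers cannot show that MITOL stayed attached.

For the arithmetic, the three fractions must total about the input. Supernatant over that total is the released share. Second pellet over the combined pellets is the peroxisome-rich share, which describes an enriched fraction only.

A lower released share with the compound makes detachment after lysis likely. Failing that, I will run a dose series and compare homogenates spun immediately with ones left to stand. The inhibitor and staged spins together can give usable fractions, but the mechanism and the inhibitor's individual contribution are unconfirmed. My final assignment will also rest on microscopy of unbroken cells, using an endogenous tag if I can get one.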